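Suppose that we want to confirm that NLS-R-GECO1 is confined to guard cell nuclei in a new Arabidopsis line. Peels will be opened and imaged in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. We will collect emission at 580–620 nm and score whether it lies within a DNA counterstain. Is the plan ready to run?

Chlorophyll is the usual worry with a red sensor, but it emits mainly above 650 nm, outside the chosen window.

A subtler matter is that the cells are assumed to be resting in a medium that contains a possible stimulus. An active medium produces signal of its own, and any response measured against that signal is distorted. This buffer is such a medium: despite the 50 mM KCl, its 20 µM CaCl₂ drives nuclear Ca²⁺ fluctuations. Anyone measuring a hormone response should therefore open stomata in the full buffer and record the baseline without added CaCl₂, or risk extra peaks and shrunken amplitudes.

That error, however, requires a comparison with a baseline, and here only position is scored. The nuclei may well brighten and dim, but a flickering nucleus still coincides with its counterstain, and stray sensor in the cytoplasm still lies outside it. Run the plan as written, in full opening buffer throughout.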